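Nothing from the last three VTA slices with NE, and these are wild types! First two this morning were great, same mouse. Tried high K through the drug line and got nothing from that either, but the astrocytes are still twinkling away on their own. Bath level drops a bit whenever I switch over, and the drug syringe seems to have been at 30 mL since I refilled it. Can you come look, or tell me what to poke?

It sounds like your drug line isn't flowing, most likely from an airlock introduced at the refill. The syringe isn't emptying, the bath drops because suction continues without inflow, and neither NE nor high K is arriving. The twinkling suggests your slices are fine.

Switch back to ACSF so the slice stays covered. Check that the drug stopcock is open and the syringe is vented, then disconnect that line before the manifold and open it over a beaker. If it doesn't drip steadily, push a few mL through gently with a plunger, tapping out bubbles. If it's still stuck, look for a kink or tubing pinched shut in the valve, or swap to a spare line. If it drips well there, flush the manifold port.

Clear any high K into waste, reconnect, and check that the flow matches your ACSF line. Make fresh NE if it's been sitting since morning, give the slice ten minutes, and retry. If flow is good but nothing happens, run dye through to confirm that it reaches the chamber, then try a fresh slice.

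Log those three as failed deliveries. They're worth retrying if you've kept them oxygenated. Next time, refill before the syringe runs dry so air can't enter the tubing.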